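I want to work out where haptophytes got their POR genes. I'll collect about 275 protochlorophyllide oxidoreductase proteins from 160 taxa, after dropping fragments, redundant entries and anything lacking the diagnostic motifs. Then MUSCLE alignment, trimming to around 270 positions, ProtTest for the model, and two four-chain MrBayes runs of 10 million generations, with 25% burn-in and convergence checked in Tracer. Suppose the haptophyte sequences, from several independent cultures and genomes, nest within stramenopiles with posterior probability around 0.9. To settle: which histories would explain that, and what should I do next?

A haptophyte group nested within stramenopiles suggests that its POR came from a stramenopile, provided the sequences and their placement are sound. Contamination could imitate this, but it would have to recur across independent cultures and genomes. That is unlikely, especially if the haptophyte sequences form their own clade.

The placement could also depend on the inference method. About 270 positions is little information for 275 sequences, a posterior of 0.9 is modest support, and convergence does not establish that the model fits. Another method could easily change the closest stramenopile relative. Erasing the broader affinity would take a larger error, which is less likely unless the branches are unusually long or compositionally biased.

Hidden paralogy is another possibility, since an ancient duplication followed by differential loss can resemble transfer. However, the deeper haptophytes sit within an otherwise conventional stramenopile tree, the more independent losses that explanation requires. Simple vertical inheritance predicts separate groups rather than nesting.

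The likeliest reading is therefore acquisition from a stramenopile, probably an ochrophyte, either by horizontal transfer of the gene or by endosymbiotic transfer accompanying a plastid. POR alone cannot distinguish these, and ancestral duplication with losses remains a less economical alternative. Next, run a bootstrapped maximum-likelihood analysis, include a site-heterogeneous model, and use an approximately unbiased test against a tree that keeps the relevant stramenopile sequences monophyletic. Reconcile the gene and species trees, labelling paralogues and checking whether both Pavlovophyceae and prymnesiophytes carry the acquired gene, which would place its arrival before their split. Finally, examine other nuclear genes for plastid proteins. Many pointing to the same donor would favour endosymbiosis, whereas an isolated POR signal would favour an individual transfer.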